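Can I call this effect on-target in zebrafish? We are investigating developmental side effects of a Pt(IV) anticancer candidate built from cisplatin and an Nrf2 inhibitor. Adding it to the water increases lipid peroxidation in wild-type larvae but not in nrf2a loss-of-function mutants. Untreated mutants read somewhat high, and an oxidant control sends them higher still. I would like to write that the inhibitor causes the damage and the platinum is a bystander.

That sentence could clear platinum when the mutants simply never received much of it in active form. Your candidate releases its two components only after reduction, and Nrf2 loss can disturb the thiol supply. This could produce both a high baseline and slow activation. The oxidant control merely rules out a saturated assay.

Expose both genotypes to vehicle, candidate, cisplatin, inhibitor, and the two free components together at matched doses. Cisplatin requires no reduction, so a mutant response to it would point toward a delivery or activation problem.

Above all, collect washed larvae at several times. Quantify total platinum per larva by ICP-MS, and intact candidate and liberated inhibitor by LC-MS. Similar accumulation with less liberation indicates impaired activation. If both are similar, your result supports Nrf2 dependence. A glutathione assay cannot substitute, since protein cysteines may be the main reductants.

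The evidence from cultured cells is inconsistent and may not carry over to fish, so test it in yours. Meanwhile, write only that mutants lacked the response.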